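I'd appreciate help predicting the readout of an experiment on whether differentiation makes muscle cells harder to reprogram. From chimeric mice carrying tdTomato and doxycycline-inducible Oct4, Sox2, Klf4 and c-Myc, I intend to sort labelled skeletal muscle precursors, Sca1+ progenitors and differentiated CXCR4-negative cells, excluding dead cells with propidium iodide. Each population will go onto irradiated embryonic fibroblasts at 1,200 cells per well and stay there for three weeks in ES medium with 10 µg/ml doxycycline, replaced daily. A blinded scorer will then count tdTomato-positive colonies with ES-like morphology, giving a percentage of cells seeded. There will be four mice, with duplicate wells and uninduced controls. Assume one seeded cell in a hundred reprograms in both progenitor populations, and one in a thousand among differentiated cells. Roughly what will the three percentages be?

At 1,200 cells per well, your assumed rates give about 12 founding events per progenitor well and 1.2 per differentiated well. Across eight wells, that is roughly 96, 96 and 10 events.

The main question is whether one event remains one colony for three weeks. Shed cells could settle elsewhere and found satellites, which would carry tdTomato too. However, you never trypsinise or replate, mouse ES-like colonies are tightly cohesive, and daily feeding removes many floating cells. Colonies should emerge at roughly one to two weeks, and a satellite then needs about another week to become convincing, so the opportunity is limited. Turning 1% into 10% would require nine successful satellites per founder, and erasing the tenfold difference would require that excess specifically in the differentiated wells. Some extra colonies are plausible, but inflation on that scale is unlikely with gentle feeding, and similar shedding across populations would preserve their ratio.

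Crowding could push the count the other way. Yet twelve colonies, each roughly 1 mm across, cover about 0.1 cm², against about 2 cm² in a 24-well plate or 10 cm² in a six-well plate, so few should merge. Daily changes replenish nutrients and doxycycline. The feeders will deteriorate by the third week, and some older colonies may differentiate at their edges, but LIF in the ES medium and continued factor expression should keep most recognisable.

I would expect about 1% for the muscle precursors, 1% for the Sca1+ progenitors and 0.1% for the differentiated cells, with essentially no colonies without doxycycline. Around three in ten differentiated wells will be empty by chance, and their pooled value could easily fall between about 0.05 and 0.17%. The roughly tenfold deficit should still be clear.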